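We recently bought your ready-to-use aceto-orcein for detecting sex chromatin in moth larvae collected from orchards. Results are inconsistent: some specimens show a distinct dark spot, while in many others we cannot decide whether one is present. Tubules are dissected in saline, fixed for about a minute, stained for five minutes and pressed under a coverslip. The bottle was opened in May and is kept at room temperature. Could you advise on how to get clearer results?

The most likely cause is variation in the species and stage of the larvae, followed by how well their nuclei are fixed and flattened. Males normally have no spot, so about half your specimens should be negative. We suggest checking the following, in this order.

- Confirm the species, since orchard collections are often mixed and some moths lack a distinct body even in females.
- Use healthy larvae, preferably around the third instar, and set aside diseased or parasitised specimens. The body does not always grow with the nucleus. By the fifth instar it can be relatively small in oriental fruit moth (Grapholita molesta) and tiny or absent in European grapevine moth (Lobesia botrana), so even a well-stained female can look male. Late instars are fine in codling moth and plum fruit moth, where it stays large.
- Remove fat and drain off the saline, which dilutes the reagents. Fix a short piece of tubule in fresh ethanol, chloroform and acetic acid (6:3:1) in a fume hood, or in ethanol and acetic acid (3:1). One minute can suffice, but try two to five for thicker tubules.
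- Stain pieces from one female for 5, 10 and 15 minutes, covered to prevent drying. Choose the time giving a dark body against a paler nucleus. If everything is dark, rinse briefly in 45% acetic acid.
- Press straight down through filter paper without sliding the coverslip, then focus through each nucleus with the 40x objective.
- Filter a small portion of stain before use and keep the bottle tightly closed. Room temperature storage is normally fine, but precipitate can develop and mimic a spot.

The quickest check is to process a female and male of the same species and instar, sexed by their gonads, alongside your larvae. Adults are less suitable because the body can fragment in some species. A clear difference means the stain works and that stage can be scored. If the female is also unclear, repeat with a younger one, then fresh fixative and then fresh stain. Should only a new bottle solve it, please send us the lot number.

Examine at least 30 intact nuclei on the day of preparation. A body that recurs consistently indicates a female even if it is small, while deposits also lie outside nuclei. Call a negative male only where matching control females reliably show a body. Record other negatives and poor preparations as undetermined.

For species or stages without a reliable body, look for testes or ovaries during dissection or rear the larvae and sex the pupae.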